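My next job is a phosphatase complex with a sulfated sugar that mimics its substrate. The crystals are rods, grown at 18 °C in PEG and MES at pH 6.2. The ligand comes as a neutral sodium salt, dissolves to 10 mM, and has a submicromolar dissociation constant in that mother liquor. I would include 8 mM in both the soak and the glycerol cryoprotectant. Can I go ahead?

Nobody chose this solution with the ligand in mind, and conditions tailored to one purpose can put a newcomer outside its useful range. The photocatalyst deazaflavin suffers this way, breaking down faster in the DMSO used to dissolve its competitors. For charged substrate analogues, 2.5 pH units can cost a factor of about a hundred in potency, so a soak may have to move to wherever inhibition is strongest.

For that to empty my site, binding would have to be weak under growth conditions. Yet the affinity I have applies to this very liquor, and 8 mM exceeds the dissociation constant thousands of times over. Even if another pH gave tighter binding, it would add essentially no occupancy. I'll soak and cryoprotect at pH 6.2 as planned.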